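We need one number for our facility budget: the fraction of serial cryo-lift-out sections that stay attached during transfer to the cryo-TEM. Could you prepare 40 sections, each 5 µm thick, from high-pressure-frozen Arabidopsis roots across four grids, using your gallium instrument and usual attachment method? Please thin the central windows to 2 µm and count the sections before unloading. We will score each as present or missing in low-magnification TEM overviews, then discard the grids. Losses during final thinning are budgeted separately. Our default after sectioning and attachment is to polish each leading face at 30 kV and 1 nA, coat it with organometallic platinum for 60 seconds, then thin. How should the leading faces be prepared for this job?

Your overviews will register only whether each section is still there. A 2 µm window will be dark in the TEM, but its outline should be clear at low magnification, and counting before unloading separates preparation losses from transfer losses. Curtaining will not affect that score. Since polishing and platinum coating mainly serve to give smooth, even thinning, it is tempting to skip both on grids that will be discarded.

However, what you are really measuring is whether the joints between section and grid survive handling, so a step can be dropped only if it leaves those joints unchanged. At cryogenic temperature, the organometallic precursor condenses broadly on surfaces exposed to the gas stream. Because we apply it after attachment, a 60-second coat aimed at the leading face can also cover the joints and adjacent grid bars, where it may bridge gaps and reinforce the attachment. Thinning only the central windows would leave that material largely in place. Its contribution to strength is unmeasured, but uncoated sections could fall off more often and give you a loss rate that your routine work would not have.

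Skipping only the polish is less obviously harmful, but polishing shapes the surface that receives the coat, and milling near the ends can remove or redeposit material at the joints. Nothing here establishes that those effects are negligible. Splitting 40 sections between preparations would not settle it either, as a single loss would shift a group of 20 by five percentage points.

Stopping at 2 µm is a more defensible saving, because the attached ends keep their full thickness and you budget for final thinning losses separately. The face preparation, by contrast, may help determine the very number you need.

We will therefore keep the default for all 40 sections: polish each leading face at 30 kV and 1 nA, coat with organometallic platinum for 60 seconds, then thin the windows to 2 µm and count before unloading.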